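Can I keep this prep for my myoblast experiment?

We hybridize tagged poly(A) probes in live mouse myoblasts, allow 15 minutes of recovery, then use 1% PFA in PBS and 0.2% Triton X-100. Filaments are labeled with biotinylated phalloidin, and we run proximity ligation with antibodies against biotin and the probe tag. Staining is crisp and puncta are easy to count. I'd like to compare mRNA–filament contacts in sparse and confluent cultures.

Keep your fixation as it is, with 10 minutes in 1% PFA in PBS and then 5 minutes in 0.2% Triton X-100.

After live-cell hybridization, the protein partner decides the fixative. PFA becomes a concern when that partner is antibody-detected vimentin, where it can reduce ligation signal despite normal staining. There, methanol followed by acetone gives more puncta with no evident probe loss, and you would compare fixatives on the ligation readout. You are detecting F-actin through phalloidin, however. Methanol disrupts phalloidin binding, so PFA is already the appropriate choice.

Carry on with the normal assay checks. Titrate your antibodies, starting at two- to twentyfold greater dilution than for staining. Confirm that untagged probes give around 0.2% overlap or less and that depolymerizing actin removes almost all signal.

Process sparse and confluent cultures together and take stacks through whole cells. Report puncta per probe volume and the percentage of probe volume overlapping ligation signal. Since only some molecules are labeled, read these as relative differences between your two culture densities.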